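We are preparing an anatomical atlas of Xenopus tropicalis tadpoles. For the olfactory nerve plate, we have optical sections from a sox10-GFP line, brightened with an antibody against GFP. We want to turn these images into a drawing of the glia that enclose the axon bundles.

A green cell records transgene activity, and antibody enhancement only amplifies existing GFP. Glia lacking it therefore stay dark. In larval Xenopus laevis, this reporter shows just a few round, mostly superficial cells of unknown identity, whereas vimentin reveals roughly 300 fusiform cells throughout the nerve.

It follows that your drawing needs independent evidence of wrapping. Stain for vimentin and nuclei, fill axons with dextran, and draw the cells whose processes encircle bundles in cross-section. Findings differ among labs and may not transfer to tropicalis, so first compare both markers in your species.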